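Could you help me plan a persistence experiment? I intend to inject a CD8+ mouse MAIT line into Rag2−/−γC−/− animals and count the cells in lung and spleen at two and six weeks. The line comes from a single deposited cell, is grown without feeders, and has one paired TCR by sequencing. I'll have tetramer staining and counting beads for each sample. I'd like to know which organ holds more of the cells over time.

Counts from a transfer like this reflect whatever T cells were injected and their descendants, because the host makes none of its own. When the inoculum is a bulk sort of lung MAIT cells, it carries a few conventional T cells, which grow to nearly a tenth of the graft in two weeks. That is the reason for giving such recipients a short, early course of anti-CD4 and anti-CD8.

Your line, however, is a verified clone. There is no conventional population in either the syringe or the mouse, so the antibodies would have no contaminant to remove.

Give every animal the same number of viable cells, and assign harvest dates at random. Keep some uninjected mice to define staining background. At each harvest, process the organs consistently, gate on live CD45+ CD3+ tetramer-positive cells, and use the beads to calculate cells recovered per organ. Compare lung with spleen within each mouse, and describe the findings as the behaviour of this clone.

Go ahead with the ordinary transfer, without depleting antibodies.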